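An immunologist finding normal numbers of macrophages in a mouse's inflamed abdomen would naturally suppose that the cells migrate normally. Yet poorly moving cells can reach the usual total, possibly because they are slow both to arrive and to depart. Movement has to be tested separately.

A neuroscientist might similarly count adjacent sister astrocytes as recent divisions. Such pairs are still plentiful when the cortex has almost finished making them, because separation slows and some probably remain together. Each head count blends the rate of joining a group with the rate of leaving it.

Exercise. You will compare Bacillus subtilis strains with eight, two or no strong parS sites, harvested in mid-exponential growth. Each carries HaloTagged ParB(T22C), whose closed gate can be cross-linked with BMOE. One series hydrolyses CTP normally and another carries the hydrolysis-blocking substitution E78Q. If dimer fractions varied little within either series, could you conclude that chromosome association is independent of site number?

Solution. The group being counted is closed clamps, which join by shutting and leave by reopening. As with macrophages, similar totals need not mean similar traffic. With normal hydrolysis, reopening presumably outpaces closure, and the dimer stays near background even with all sites present. As with astrocyte pairs, a slow exit keeps the count high in E78Q. That mutant also closes largely without parS, a particular fact which neither comparison predicts.

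One series thus understates loading and the other overstates it. Their agreement would conceal a real dependence on parS, and neither can support the conclusion.

Measure association itself, in the hydrolysis-proficient strains. Use ChIP-qPCR with anti-ParB serum, and calculate recovery relative to input at each parS site, its flanks and a distant locus, with the strain lacking sites as baseline. To compare totals, sum background-subtracted ChIP-seq signal over complete enriched regions, preferably with a spike-in. Check the ranking by imaging the fraction of fluorescent ParB in foci.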